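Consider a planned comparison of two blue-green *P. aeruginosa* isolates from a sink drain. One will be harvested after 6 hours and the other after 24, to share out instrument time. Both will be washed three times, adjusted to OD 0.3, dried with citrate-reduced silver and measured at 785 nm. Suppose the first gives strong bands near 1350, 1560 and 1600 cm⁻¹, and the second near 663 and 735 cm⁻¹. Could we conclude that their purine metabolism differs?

The inference treats a washed sample as free of secreted products, although the cells undergo a lethal step after washing. A product made inside a cell must spend some time there before export, and damage can set that portion loose. Its amount need not follow the amount accumulated outside.

In this case drying supplies the damage, and the first set of bands suggests pyocyanin. The second suggests guanine and adenine. The analyst would be comparing a pigment with purines, and attributing to the isolates a contrast that culture age alone could produce.

The conclusion is therefore unsupported. Drying probably liberates pyocyanin held at harvest, allowing it to dominate despite thorough washing. A single laboratory strain can give a pyocyanin spectrum at 6 hours and insignificant pigment signal at both 3 and 24 hours, even with its 24-hour broth blue-green. The internal origin is inferred, and not every isolate follows this course.

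To resolve the case, start both isolates at OD 0.15 and sample each at 3, 6 and 24 hours, in triplicate on three days. Assign the whole patterns against pyocyanin and nucleobase standards on the same colloid. Compare purine bands only at a matched growth phase in which pigment dominates neither spectrum.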